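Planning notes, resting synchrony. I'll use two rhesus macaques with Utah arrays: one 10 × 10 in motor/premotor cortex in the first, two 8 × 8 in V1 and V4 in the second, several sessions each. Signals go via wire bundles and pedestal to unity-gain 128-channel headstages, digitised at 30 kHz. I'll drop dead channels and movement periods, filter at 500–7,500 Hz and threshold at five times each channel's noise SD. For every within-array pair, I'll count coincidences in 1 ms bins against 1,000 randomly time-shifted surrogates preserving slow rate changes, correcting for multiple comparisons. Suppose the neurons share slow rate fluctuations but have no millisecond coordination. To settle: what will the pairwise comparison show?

The signals travel unbuffered through closely packed wires and connector contacts before reaching the headstages. High-impedance lines like these can couple capacitively, especially in the spike band, and nothing in this pipeline removes the copies.

Would they reach threshold? At a few percent coupling, even a 20 SD spike leaves a copy under 1 SD, so direct duplication needs a strongly coupled pair, at roughly 25%. Weaker coupling can still nudge near-threshold events over, and shared electrical noise adds simultaneous crossings. Very few are needed. Two channels firing at 10 Hz for 1,000 s give about 100 chance coincidences, with an SD near 10. Copying just 1% of one channel's spikes adds another 100.

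The surrogates account for slow rate changes but destroy the alignment of electrical copies, so those count as excess synchrony. Multiple-comparison correction won't remove an excess that large, and the same wiring will reproduce it across sessions.

I should therefore expect some pairs to show significant synchrony despite no millisecond neuronal coordination. How many depends on the hardware.

Before interpreting any, I'll inspect correlograms at single-sample resolution for needle-like zero-lag peaks, correlate the continuous filtered traces, and map affected pairs against both connector layout and cortical distance. Then I'll whiten across channels before thresholding, or exclude coupled channels and events coinciding across many electrodes, and rerun the comparison.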